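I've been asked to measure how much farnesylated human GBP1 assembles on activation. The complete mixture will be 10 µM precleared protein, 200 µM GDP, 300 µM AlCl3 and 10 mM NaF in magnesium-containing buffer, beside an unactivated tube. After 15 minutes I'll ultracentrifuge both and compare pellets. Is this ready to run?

Ordinary aggregation is the obvious worry, but the unactivated tube will reveal it.

More interestingly, I'm identifying a product by its sinking, which misleads whenever two different products are heavy. With liposomes, GBP1 can form coats or free polymers, and both pellet. Folch fraction I can give mostly free discs and stacks, even with added phosphatidylserine or PI(4,5)P2, whereas brain polar extract or Folch with 25% cholesterol supports binding. That preference is unexplained and labs' results are mixed, so anyone claiming coats should check their batch by FRET and imaging.

But that confusion needs a membrane, and my mixture contains none. Whatever extra protein pellets on activation has assembled by itself, which is what I want to measure. I'll run it as written.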